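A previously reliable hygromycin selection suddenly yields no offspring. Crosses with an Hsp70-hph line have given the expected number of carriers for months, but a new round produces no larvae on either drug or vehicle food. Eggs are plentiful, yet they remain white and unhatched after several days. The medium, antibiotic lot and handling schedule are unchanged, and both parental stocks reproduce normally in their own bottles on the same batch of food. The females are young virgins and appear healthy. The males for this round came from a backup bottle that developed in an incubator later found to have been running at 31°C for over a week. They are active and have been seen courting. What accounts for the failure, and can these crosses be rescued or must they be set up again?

The males are almost certainly heat-sterilised. Development at 31°C disrupts sperm production while leaving flies able to court and mate, and females lay unfertilised eggs that stay white. Failure on vehicle food too clears the hygromycin, and embryos that die partway through development often turn brown.

Set the crosses up again with males from the healthy stock bottle, reared at 25°C or below. The existing eggs cannot be rescued. Fresh virgins are cleanest, but if they are scarce, remove the old males and give the same females new ones on fresh food. Provided both sets of males have the same genotype, any stray sperm won't matter. Let them mate on plain food for two days and check for hatching before moving them onto drug, with a vehicle vial alongside.

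Heat-sterilised males sometimes recover after a week or more at normal temperature, but recovery can be partial or absent after prolonged exposure during development. If they are irreplaceable, hold them at 25°C and test them with fresh virgins every few days.

For confirmation, cross suspect and healthy males separately to the same batch of virgins. Hatching only with the healthy males settles it within two or three days. Replace the backup bottle from the good stock, and check any others that shared that incubator, as they may be quietly dying out.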